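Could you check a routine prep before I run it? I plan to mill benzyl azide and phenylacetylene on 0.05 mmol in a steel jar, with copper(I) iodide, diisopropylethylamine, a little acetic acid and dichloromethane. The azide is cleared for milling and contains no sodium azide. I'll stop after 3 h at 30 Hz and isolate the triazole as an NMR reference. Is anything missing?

A single fixed stopping time always makes me ask whether a slow process could be mistaken for a failed one. That requires a reaction that is sluggish relative to the time allowed. It happens when bulky aryl azides are milled over copper mesh, which has to supply active Cu(I) from its surface. There, 3 h without an additive can give very little, whereas one equivalent of sodium ascorbate and 6–8 h can give a good yield.

Your jar holds two unhindered partners and ready-made Cu(I) with an amine and acid. That is a standard fast click system, with no metal surface to activate, and 3 h is ample. Go ahead with your recipe and timing, then wash and purify as usual.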